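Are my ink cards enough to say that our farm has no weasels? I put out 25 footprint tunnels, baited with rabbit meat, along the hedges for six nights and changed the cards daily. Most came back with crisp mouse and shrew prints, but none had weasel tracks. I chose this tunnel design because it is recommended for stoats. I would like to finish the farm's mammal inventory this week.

You can't tell yet. Mouse prints show that the ink works, and suitability for stoats doesn't establish that weasels will enter. Cameras have the same weakness: baited, downward-facing white-flash units can photograph other small mammals freely yet detect Julia Creek dunnarts around a tenth as often as box traps. Such gaps don't turn up for everyone, so test your own equipment.

Run identical tunnels somewhere known to hold weasels, alternating them with another method, such as enclosed camera boxes. Divide weasel-positive nightly cards by working tunnel-nights to get p, leaving out any cards too trampled to read. Your farm survey's chance of a detection was then P = 1 − (1 − p)^150, if all your cards were usable.

Supposing p were 0.002, P would be only about 26%. Reaching 95% would take ln(0.05)/ln(1 − p), or about 1,500 tunnel-nights. Redo this using Poisson confidence limits on your count, and expect worse odds if your weasels are sparser.

Put P beside "not detected" in the inventory. If it is low, mark the result inconclusive and return with whichever method finds weasels better.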